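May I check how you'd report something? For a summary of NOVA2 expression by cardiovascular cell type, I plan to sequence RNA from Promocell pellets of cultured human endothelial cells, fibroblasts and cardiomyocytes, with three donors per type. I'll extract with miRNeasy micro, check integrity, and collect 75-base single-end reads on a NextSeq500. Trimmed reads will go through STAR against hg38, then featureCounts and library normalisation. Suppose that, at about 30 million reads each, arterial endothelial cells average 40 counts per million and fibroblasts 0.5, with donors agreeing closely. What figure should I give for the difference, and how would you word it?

Dividing 40 by 0.5 gives us 80-fold, or about 6.3 on a log2 scale. Let's see how firm the denominator is. At 30 million reads, we have up to about 1,200 NOVA2 reads per endothelial library and 15 per fibroblast library. Three donors give roughly 45 fibroblast reads, so counting noise is about 15%, allowing something like 60- to 110-fold. A few stray reads could shift the exact ratio, but they could not create the gap.

Could culture have created it? Cells do change expression outside the body, but culture would have to open up nearly two orders of magnitude between lineages, consistently across donors. NOVA2 is an established endothelial splicing regulator, so that is unlikely. The exact ratio in tissue may differ, which we cover by saying that the cells were cultured.

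We can therefore report about 80-fold and write: "NOVA2 mRNA was approximately 80-fold more abundant in cultured human arterial endothelial cells than in cultured fibroblasts, where it was barely detected (mean 40 versus 0.5 counts per million; three donors per cell type)." We would add the confidence interval from the count model alongside it.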